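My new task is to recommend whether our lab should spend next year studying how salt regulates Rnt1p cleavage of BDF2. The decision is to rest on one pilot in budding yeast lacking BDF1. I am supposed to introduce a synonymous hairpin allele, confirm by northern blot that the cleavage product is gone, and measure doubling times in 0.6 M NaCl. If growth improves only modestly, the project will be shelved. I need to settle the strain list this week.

I should base the recommendation on an in-frame deletion of four codons at the hairpin tip. That allele gives substantial rescue in this background at this salt concentration. The synonymous edit rescues less, even though it leaves no detectable cleavage product, and it creates a 3′ splice site that the cells use. We could pass the northern check and still shelve a worthwhile project.

The new site probably sends more BDF2 transcripts into spliceosome-mediated decay. I cannot assign the whole growth difference to that, since losing four residues might change the protein's stability or activity. Either way, modest rescue by the substitution does not show that cleavage is unimportant.

Could I just add a 5′ splice site mutation? That would bring rescue up to about the deletion's level, but it would also block a second decay route, and our decision concerns cleavage alone.

So I will measure the unedited parent, the substitution and the deletion in the same run, with a BDF1-positive reference. The deletion's improvement over the parent is the number I will take to the planning meeting.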